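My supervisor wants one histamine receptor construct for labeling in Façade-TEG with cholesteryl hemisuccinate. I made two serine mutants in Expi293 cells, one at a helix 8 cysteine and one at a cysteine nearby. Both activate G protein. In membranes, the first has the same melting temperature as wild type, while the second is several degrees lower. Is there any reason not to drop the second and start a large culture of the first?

Yes, their order could flip after purification. The first might lack a palmitate needed in detergent, while the second's defect might largely disappear. Evidence is limited to one receptor, so check yours.

Purify both and wild type into your final buffer with equal ligand. Heat near 41 °C, chill timed aliquots, and compare background-subtracted activity relative to time zero. Identify the acylated cysteine by tandem mass spectrometry (+238.23 Da), skipping reduction and alkylation, because melting temperatures cannot identify it. Preserve that site and scale up according to the purified ranking.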